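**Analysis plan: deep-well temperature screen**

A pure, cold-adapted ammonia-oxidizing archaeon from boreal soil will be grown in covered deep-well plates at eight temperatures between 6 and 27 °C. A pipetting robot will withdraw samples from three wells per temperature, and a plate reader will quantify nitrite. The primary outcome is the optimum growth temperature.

Rates will be the slopes of ln(nitrite) against time over the linear interval. First-plate rankings will be provisional, because such an archaeon can oxidize ammonia fastest at a temperature where successive subcultures get slower, which inflates the optimum.

Wells at the leading temperature and the next warmer one will therefore seed fresh plates at unchanged temperatures (20% v/v, at 600–700 μM nitrite), initially for three passages in total. Temperatures with continually declining rates will be excluded and the next cooler setting passaged. We will report the fastest temperature whose rate holds from plate to plate.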